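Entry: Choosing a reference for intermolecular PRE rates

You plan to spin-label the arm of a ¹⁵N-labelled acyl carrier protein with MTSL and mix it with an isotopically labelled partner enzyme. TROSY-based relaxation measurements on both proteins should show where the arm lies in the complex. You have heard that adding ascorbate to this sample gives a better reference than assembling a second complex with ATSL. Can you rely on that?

Risk with a separate sample: On the arm of mACP9, ATSL's acetylated head group causes several amide signals to double, among them those with the greatest PREs. Intact mass analysis still reports one correct species.

Reliability of the remedy: For mACP9, reducing MTSL with ascorbate gives single peaks close to the holo positions. That makes it the best starting choice for your complex, though success with a different carrier and a bound partner is an expectation you need to confirm.

Procedure: Remove free label before assembling the complex, and complete the whole paramagnetic series. Add ascorbic acid to the same tube in fivefold molar excess, using a 200 mM stock, and hold at 25 °C for two hours. Keep DTT and TCEP out of both protein stocks, since they release the label. Correct any pH drift, and wait until the bleached signals are back and steady.

Acceptance: Compare the amide spectrum with that of the probe-free complex at identical pH and temperature. Reject any reference that introduces doubling, however it was made. Once the reduced complex shows unsplit, full-intensity peaks near their original positions, measure the diamagnetic rates on it.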